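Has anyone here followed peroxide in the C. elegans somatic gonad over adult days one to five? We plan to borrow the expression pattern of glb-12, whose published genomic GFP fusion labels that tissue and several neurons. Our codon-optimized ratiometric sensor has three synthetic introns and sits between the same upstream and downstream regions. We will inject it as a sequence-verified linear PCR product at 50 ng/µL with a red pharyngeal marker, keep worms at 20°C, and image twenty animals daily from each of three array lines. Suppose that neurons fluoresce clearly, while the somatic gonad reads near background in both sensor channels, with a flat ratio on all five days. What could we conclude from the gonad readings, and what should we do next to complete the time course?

My first temptation is to read a flat ratio as stable peroxide, but two channels near background give a ratio of backgrounds. Oxidation should shift the signal between channels rather than erase both, so I could conclude nothing about gonadal peroxide.

Why would the sensor be missing? Bright neurons and a verified sequence show that the construct makes fluorescent protein. Arrays are readily silenced in the germline, but this tissue is somatic. Mosaic loss should leave some positive gonads among twenty animals daily from three lines. An age-related decline would not explain day one, and although the sheath is thin, the GFP fusion was visible in the gonad.

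So I look at what changed between the constructs. The genomic fusion contained the gene's own introns and coding sequence, while this one keeps only the flanks. Synthetic introns aid expression but would not replace a gonadal enhancer inside a native intron. The fusion also carried GLB-12 protein, which could stabilize GFP or concentrate it at membranes, making weak expression visible. I suspect missing regulatory sequence, though these readings cannot separate the two explanations. Injecting more DNA would not reliably fix either.

I could restore the whole gene and attach the sensor, but then the array would also supply extra GLB-12. That globin generates superoxide, which becomes peroxide, so I would risk changing the very quantity I want to measure. The time course needs expression in the right cells, and nothing requires that it come from glb-12.

I would rebuild the sensor under an established somatic gonad driver, using the lim-7 regulatory region, including its first intron, and repeat all five days, reporting the result specifically as sheath peroxide. I am fairly confident this will give measurable signal, but cannot predict the age trend. Before the full run, I would confirm that both channels clearly exceed marker-only animals on days one and five, since autofluorescence changes with age, and that applied peroxide shifts the sheath ratio.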